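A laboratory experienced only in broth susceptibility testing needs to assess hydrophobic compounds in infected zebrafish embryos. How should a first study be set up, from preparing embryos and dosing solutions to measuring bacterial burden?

Start with immersion dosing, and learn injection from an established zebrafish facility under its approvals. Raise embryos in E3 at 28.5 °C and dechorionate at 24 hours.

Dilute DMSO stocks to at most 1% solvent, preferably in glass, and check for precipitation. Establish tolerated concentrations in uninfected embryos first.

At about 30 hours, inject 1 nL of fluorescent bacteria into the caudal vein under tricaine, using a dose piloted for sublethal infection. Plate five embryos immediately to confirm delivery. Randomise about 20 per group to plain E3, vehicle, reference antibiotic or three compound concentrations, refreshing daily. DMSO can slow bacteria and dampen inflammation, masking a modest benefit. At 1% it may do neither, but reduce it if vehicle and E3 burdens differ.

After 24 to 48 hours, image, euthanise, rinse, homogenise individually and plate on selective agar, finishing before five days of age. If a compound fails, measure uptake or inject it before calling it inactive.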